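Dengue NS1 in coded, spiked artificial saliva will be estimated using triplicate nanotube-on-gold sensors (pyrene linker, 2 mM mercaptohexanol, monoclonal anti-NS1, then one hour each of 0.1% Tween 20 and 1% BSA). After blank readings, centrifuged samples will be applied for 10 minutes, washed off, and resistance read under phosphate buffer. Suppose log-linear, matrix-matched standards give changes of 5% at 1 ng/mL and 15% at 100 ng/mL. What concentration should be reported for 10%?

Let's put log concentration on the horizontal axis and resistance change on the vertical. We have 5% at zero and 15% at two, so the slope is five percentage points per decade. Our line is therefore response = 5 + 5 × log10(concentration in ng/mL).

Before reading from it, we should ask whether protein sticking directly to the nanotubes or gold could supply the signal without antibody capture. Adsorption can change nanotube resistance, but here mercaptohexanol covers the gold, Tween and BSA block the remaining surfaces, and washing removes loosely held material. The standards also share the samples' matrix, so any common background is already in the calibration. To be wrong by twofold, we would need about 1.5 percentage points of signal present in the coded sample but absent from the standards. With the same artificial saliva and handling, we have no evident source for that difference. Even a little direct adsorption of NS1 itself would occur in the standards too.

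Could differences in salt or pH shift the resistance instead? We wash off the sample and take every reading under phosphate buffer, so those effects should be small as well.

We can therefore interpolate, since 10% sits comfortably within the calibrated range. Subtracting 5 from 10 and dividing by 5 gives a log concentration of 1, corresponding to the geometric midpoint of the two standards. We should report approximately 10 ng/mL NS1, with uncertainty calculated on the log scale and converted back.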